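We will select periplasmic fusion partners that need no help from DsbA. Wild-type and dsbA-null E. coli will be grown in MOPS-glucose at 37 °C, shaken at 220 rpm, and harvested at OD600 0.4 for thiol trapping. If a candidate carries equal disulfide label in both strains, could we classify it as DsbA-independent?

Not yet examined here is how the disulfide arises. You remove one contributor and inspect only the finished product, so anything else that makes that product will conceal the loss. Plant immune receptors offer an example: some still pull down a pathogen protein after their recognition domain is deleted, because the remainder supports association too.

Your shaken cultures have another source of disulfides, probably direct air oxidation, which need only outpace growth. A true substrate could therefore look identical in both strains, be selected, and then stay reduced when oxygen runs short.

Aerated cultures understate DsbA dependence even when aeration is matched, so equal labeling would show only that the candidate can manage in air. Alongside the shaken pair, please grow both strains from thin inocula in completely filled, sealed 15 mL screw-cap tubes. Immediately on opening, transfer 1.8 mL into 200 µL of ice-cold 100% (w/v) TCA. Compare strains within each condition, and withhold the classification from any candidate that loses label in the sealed mutant.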